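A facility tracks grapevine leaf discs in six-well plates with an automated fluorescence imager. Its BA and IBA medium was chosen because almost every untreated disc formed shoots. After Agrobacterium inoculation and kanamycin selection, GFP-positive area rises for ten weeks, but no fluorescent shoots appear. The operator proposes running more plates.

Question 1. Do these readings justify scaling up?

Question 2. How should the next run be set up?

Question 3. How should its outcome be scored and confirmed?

Answer 1. Scaling up now would mistake growing transgenic callus for an ability to make transgenic shoots. The untreated discs offer no assurance, because infected cells under selection may need different hormones. Related auxins are not interchangeable, so extra IBA may achieve nothing.

Answer 2. Above all, compare different auxins at closely spaced doses on inoculated, selected discs, and keep each well's hormones unchanged from preculture through shoot formation.

Retain the basal medium and explant type. Combine 1.5, 2.0, 2.5 and 3.0 mg/L BA with either IAA or IBA at 0.1 to 0.5 mg/L, at intervals of 0.1. With few discs, use 2.5 mg/L BA plus 0.4 mg/L IAA, adjacent doses and a small original-medium control. This favorite has only sparse support in one cultivar, so each genotype needs its own screen.

Allow 3/p discs per treatment for a 95% chance of any success at rate p, or 150 at 2%. Spread them across at least four plates and several infections. Start at OD600 0.8 with 72 hours of co-cultivation, aiming for lasting fluorescence and little necrosis. Wash with timentin, then use 150 mg/L timentin and 50 mg/L kanamycin, renewed every two weeks. Verify that selection suppresses uninoculated discs. Provide two weeks of darkness followed by about four of light.

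Answer 3. Inspect the images for independent GFP-positive shoots and divide by discs inoculated, since fluorescent area cannot rank the media. Elongate stunted buds on the disc in darkness for about five weeks, then root them under selection with 0.05 mg/L naphthaleneacetic acid. Be prepared to lose most of them. Confirm survivors by transgene PCR, a negative vir PCR and Southern blotting. Report confirmed plants separately from fluorescent buds, and expect at most about two per hundred discs.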